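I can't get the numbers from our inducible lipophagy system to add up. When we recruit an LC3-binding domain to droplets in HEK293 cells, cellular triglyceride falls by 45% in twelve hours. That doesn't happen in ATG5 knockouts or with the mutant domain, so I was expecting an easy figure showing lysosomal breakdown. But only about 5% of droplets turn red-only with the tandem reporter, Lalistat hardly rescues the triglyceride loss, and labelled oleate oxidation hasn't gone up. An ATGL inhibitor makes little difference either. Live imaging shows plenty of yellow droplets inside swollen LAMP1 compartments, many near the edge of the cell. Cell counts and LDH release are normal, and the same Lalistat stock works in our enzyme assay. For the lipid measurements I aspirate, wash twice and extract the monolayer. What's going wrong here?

Your cells are probably secreting the droplets, and you're aspirating the missing triglyceride. Forcing droplets into lysosomes can weaken acidification, which keeps GFP fluorescent, slows acid lipase and may trigger fusion with the plasma membrane. That fits your yellow droplets in peripheral LAMP1 compartments, poor Lalistat rescue and unchanged oxidation. Normal LDH release fits too.

Do a mass balance. Prelabel with oleate, wash, induce for twelve hours in serum-free or delipidated medium, and collect the medium, both washes and the monolayer. Extract each and separate by TLC, including uninduced, mutant and ATG5 knockout controls. Extract the medium whole, because droplets float and are easily lost during clearing spins. Intact triglyceride outside supports export. Mostly free fatty acid suggests lipolysis and efflux, though your inhibitor results make that less likely.

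To establish the route, stain unpermeabilised cells on ice for the luminal domain of LAMP1 and measure released beta-hexosaminidase. Then test whether depleting TRPML1, SYT7 or ARL8B keeps the triglyceride inside.

Your 5% probably undercounts delivery, even if the reporter responds normally at pH 4.5. In each condition, count LAMP1-enclosed droplets in z-stacks and score what fraction are red-only, remembering that both counts miss exported droplets. Check pH in those lysosomes too, and try weaker induction, since overload could explain the swelling and gentler recruitment may favour degradation.

If the medium is empty, look for label in cellular phospholipids and check triglyceride synthesis with a short oleate pulse. If it holds the missing lipid, your figure becomes autophagy-dependent droplet secretion.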